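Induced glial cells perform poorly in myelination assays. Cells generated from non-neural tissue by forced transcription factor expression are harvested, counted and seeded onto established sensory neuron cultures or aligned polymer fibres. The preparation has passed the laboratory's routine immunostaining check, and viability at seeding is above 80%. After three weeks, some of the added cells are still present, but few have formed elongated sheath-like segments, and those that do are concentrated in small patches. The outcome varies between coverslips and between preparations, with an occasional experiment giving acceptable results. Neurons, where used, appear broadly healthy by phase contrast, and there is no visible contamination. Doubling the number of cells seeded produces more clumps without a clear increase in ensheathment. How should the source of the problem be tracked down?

Start with the preparation, which most likely contains only a small, variable fraction of truly converted cells. Patchy ensheathment fits a few competent clones, and markers such as CNPase or O1 can stain unconverted cells. Recheck the harvested suspension for live surface O4, then replate a sample for five to seven days with T3 and count branched MBP-positive cells against empty-vector controls.

Next, compare O4-sorted cells, unsorted cells and primary oligodendrocyte precursors at equal density on the same batch of fibres or neurons. If sorting rescues ensheathment, purity is the problem, and enrichment should become routine. A failed sort does not exclude it, particularly with rat adipose stromal cells, where Sox10 alone can induce O4 without full conversion. With those cells, check how many are branched and positive for myelin-associated glycoprotein (MAG).

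If only primary cells work, suspect cell state. Mature cells replate poorly despite good viability, so harvest earlier, gently with Accutase, and strain out clumps. Incompletely converted cells may instead revert when transgene expression falls, so compare continued doxycycline with withdrawal, if applicable, and try longer induction.

If primary cells also fail, fix the assay. Remove PDGF and FGF2, supply 30 to 40 ng/ml T3, and check coating and axon density. Fibres should be about 1 to 2 µm across or larger. Success on fibres but not neurons points to the coculture.

Score MBP-positive sheaths per surviving added cell across whole coverslips, using three independent preparations. If sorted cells still fail in a working assay, revisit the factor combination.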